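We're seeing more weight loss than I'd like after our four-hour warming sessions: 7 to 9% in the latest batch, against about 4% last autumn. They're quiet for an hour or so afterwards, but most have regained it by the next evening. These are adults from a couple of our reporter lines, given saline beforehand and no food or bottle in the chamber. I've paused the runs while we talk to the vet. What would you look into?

I'd look at humidity first. Weight that returns within a day is mostly water and gut contents, and drier air or a stronger draught increases evaporation. Compare the facility's records with last autumn's, and log humidity at cage level in an empty run. If it's low, aim for about 40 to 50% and baffle the fan. Recheck body temperatures afterwards, because humid air makes mice run hotter.

Use an independent thermometer in the same run, since a chamber that has drifted up a degree can provoke much more saliva spreading. Higher body temperatures or wetter chins than last autumn would support that, and the fix is a lower setting.

Next, check whether the procedure has changed. Weighing after the saline instead of before adds 2% to the apparent loss for 0.5 ml in a 25 g mouse. A smaller dose or an earlier start, with fuller guts, also matters. Then split the records by line, sex and starting weight, in case one group accounts for it.

Pausing was right, as 7 to 9% in four hours is substantial. I'd propose a small pilot with water or gel in the chamber, warmed saline at 10 to 20 ml/kg, unheated fasted controls, and a two-hour weighing with an agreed cutoff, perhaps 5%. If losses stay high, shorten the session. Ask the vet to examine any mice that haven't regained their weight.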